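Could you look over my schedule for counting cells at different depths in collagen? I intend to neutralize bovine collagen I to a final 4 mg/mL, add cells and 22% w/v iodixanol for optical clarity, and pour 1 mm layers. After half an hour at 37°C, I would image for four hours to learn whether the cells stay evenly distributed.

Expect those layers to stay liquid, because even 3% iodixanol blocks setting over that half hour. Cast without it and give the collagen 30–60 minutes at 37°C to solidify. Then try introducing it from isotonic medium at 22%, with two or three changes and around an hour to equilibrate. Keep it in the microscope bath.

Covalent crosslinking allows setting with iodixanol present, but your counts don't require that. Since soaking might disturb fibrils, start with a spare. Go ahead when it withstands tilting like an untreated gel for all four hours and its cells survive and spread.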